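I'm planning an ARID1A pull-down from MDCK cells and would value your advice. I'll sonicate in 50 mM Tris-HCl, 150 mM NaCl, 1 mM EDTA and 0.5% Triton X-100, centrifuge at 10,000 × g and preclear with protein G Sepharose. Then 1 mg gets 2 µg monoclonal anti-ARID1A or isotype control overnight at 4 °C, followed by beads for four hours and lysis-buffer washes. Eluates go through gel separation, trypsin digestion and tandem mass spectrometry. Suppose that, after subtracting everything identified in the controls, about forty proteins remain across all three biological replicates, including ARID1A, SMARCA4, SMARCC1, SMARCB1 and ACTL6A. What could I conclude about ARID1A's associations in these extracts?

I first look at which proteins came down together. SMARCA4 is the ATPase of the BAF chromatin-remodelling complex, SMARCC1 and SMARCB1 are core subunits, and ACTL6A belongs to its actin-related module. That complex should survive 150 mM salt and 0.5% Triton, so this is the company I would expect properly captured ARID1A to keep.

Could abundant proteins such as β-actin simply be sticking to the beads or antibody? Some will, but preclearing reduces that background, and the isotype control samples the same surfaces. To explain this result, stickiness would have to select several subunits of ARID1A's own complex three times while sparing the controls, which is implausible. A few of the other hits could still be background or cross-reactants of this monoclonal. If anything, strict subtraction may discard real partners: β-actin is itself a BAF subunit and would be removed if it also appeared in the controls.

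I also wonder about DNA bridging, since sonication leaves soluble chromatin fragments and there is no nuclease step. That could account for some additional chromatin proteins, but it is a poor explanation for the named subunits, which assemble through protein contacts. It would matter when pursuing a particular new candidate, where I would use nuclease treatment with adequate magnesium and a reciprocal pull-down.

I would conclude that ARID1A reproducibly associates with BAF components in these MDCK extracts, consistent with recovery of endogenous canonical BAF. The remaining proteins are reasonable candidate associates. The experiment does not show that each touches ARID1A directly or that all forty occupy one complex, but the plan supports the association claim as it stands.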